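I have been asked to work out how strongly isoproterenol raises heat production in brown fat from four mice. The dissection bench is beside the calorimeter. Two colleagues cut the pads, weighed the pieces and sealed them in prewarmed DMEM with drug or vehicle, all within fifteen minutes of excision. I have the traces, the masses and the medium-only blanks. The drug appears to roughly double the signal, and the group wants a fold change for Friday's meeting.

Can I trust the denominator? I would doubt it if the pieces had spent hours on ice, which can halve basal heat while sparing stimulated heat and so exaggerate the fold change. Tissue facing such a wait belongs in DMEM at 37 °C. These pieces, though, went from mouse to warm medium within minutes, so the ordinary calculation is right. I will skip the first 45 minutes, subtract blanks and take heat per gram over one shared window before the cumulative curves flatten. Then I will divide drug by vehicle for each mouse.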